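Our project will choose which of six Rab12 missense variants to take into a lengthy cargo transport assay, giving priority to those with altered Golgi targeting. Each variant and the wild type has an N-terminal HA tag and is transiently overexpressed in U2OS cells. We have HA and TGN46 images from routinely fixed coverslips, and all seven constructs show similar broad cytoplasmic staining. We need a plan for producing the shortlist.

**Rationale.** We will base the shortlist on new coverslips emptied of cytosol before fixation. In directly fixed cells, soluble overexpressed Rab12 obscures the Golgi pool regardless of tag position. A targeting-defective variant can thus resemble wild type, and scoring the existing images could discard our best candidates.

**Preparation.** All constructs will be handled together, with gentle pipetting, one day after transfection.

1. We will cool 1× and 5× buffer, with 1× defined as 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate.
2. Living cells will receive two 1× washes, then 40 µg/mL digitonin in 1× for 5 minutes on ice.
3. A 1× wash, a 5-minute incubation in 5× and a further 1× wash will follow.
4. Cells will then be fixed for 15 minutes in 4% paraformaldehyde and washed in PBS.
5. A 30-minute block in PBS with 0.1% Triton X-100, 2.5% fetal bovine serum and 0.2 M glycine will precede HA and TGN46 staining.

**Validation.** Support for this procedure is qualitative and inconsistent across laboratories, so the operator must first check it with wild type in U2OS cells. We require loss of cytoplasmic soluble GFP, preserved TGN46 morphology and no HA staining in untransfected cells. Digitonin exposure will go up if GFP remains and down if cells are damaged. If wild-type signal is stripped, 1× will replace 5×. Conditions will then be held constant.

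**Scoring.** Blinded to construct, we will measure background-subtracted HA within TGN46 masks across independent transfections. A cotransfected fluorescent histone will identify expressing cells, so that variants that wash out completely are still counted. Matched unextracted coverslips will confirm comparable expression.

**Decision.** Variants that reproducibly differ from wild type will advance. Scores will describe extraction-resistant Golgi signal and will not be reported as the membrane-bound fraction in living cells.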